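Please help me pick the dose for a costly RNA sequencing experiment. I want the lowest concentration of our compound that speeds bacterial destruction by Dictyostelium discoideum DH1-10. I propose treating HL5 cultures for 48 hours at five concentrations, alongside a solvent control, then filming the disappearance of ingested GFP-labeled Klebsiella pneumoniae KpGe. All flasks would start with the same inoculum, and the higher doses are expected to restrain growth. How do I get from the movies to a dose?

Most people would plot half-life against dose and take the first clear drop. But your treated flasks would also be the sparsest. DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL gives a KpGe fluorescence half-life of about 15 minutes, compared with a few minutes expected at low density. Dense growth is the likely cause, so you could end up sequencing a dose that merely slows division.

Adjust the inocula so that every flask reaches the same harvest count. To choose that count, film solvent controls at about 7 × 10⁵ and 3 × 10⁶/mL side by side, with equal amoeba numbers and the same bacteria. Time about 30 ingestions each, count uptake, and repeat once. Stay sparse if those cells are slow, and go dense if only dense cells are slow and feed normally.

For each independent experiment, integrate the Kaplan–Meier fluorescence survival curves over 0–75 minutes and calculate 100 × control area / treated area. Sequence the lowest dose reliably above 100, using the same harvest density.

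*Can I count on dense cultures to slow my control, and what if they don't?*

No. Your stock or assay conditions could also set the pace, which is why the pilot comes first. Dense culture is workable, but it has not been shown to beat more frequent imaging. If both densities are fast, or dense cells feed badly, try matched sparse cultures with shorter frame intervals and more bacteria scored.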